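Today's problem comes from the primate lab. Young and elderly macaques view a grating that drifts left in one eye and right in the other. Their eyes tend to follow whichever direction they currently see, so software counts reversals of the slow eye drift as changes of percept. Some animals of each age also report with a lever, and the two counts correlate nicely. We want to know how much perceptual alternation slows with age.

You could subtract the group means, but you would probably get too small an answer. Counts from optokinetic nystagmus tend to run high in slow switchers and low in fast ones. Even a correlation of 0.9 allows this, because correlation ignores slope and intercept.

Imagine software that catches a fraction h of real switches and invents f more each minute. A slow monkey gains more than it loses, while a fast monkey loses more than it gains. Notice that this needs no special blindness to brief percepts, so look at which switches are missed before touching the filter.

Now plot eye rate against lever rate. The slope estimates h, and the intercept estimates f. Sloppy lever presses also flatten that line, so verify it with physical motion reversals, whose number you know. If both ages share the coefficients, divide the measured gap by h. Otherwise, correct each age separately as (measured rate − f)/h, since unequal errors can even enlarge a gap. Show both raw and corrected rates.

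The evidence here is limited and comes from humans, so let your own plot decide.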